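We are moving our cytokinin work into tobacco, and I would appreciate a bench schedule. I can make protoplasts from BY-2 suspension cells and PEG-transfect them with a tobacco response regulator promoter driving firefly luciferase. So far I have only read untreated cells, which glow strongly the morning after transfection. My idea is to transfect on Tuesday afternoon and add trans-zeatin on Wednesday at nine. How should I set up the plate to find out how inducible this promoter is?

Move the transfection to early morning and treat that same day. The plasmid makes luciferase without any hormone, and by Wednesday this background could conceal most of the response. With background B and hormone-dependent light S, fold induction is 1 + S/B. As B grows, even a good promoter approaches a ratio of one, and dividing by each well's starting value will not rescue it.

1. Prepare your reporter transfection and a positive control that also expresses a type-B response regulator, which may raise the background too. Equalize total DNA with empty vector, since extra plasmid reduces reporter output.
2. Call the end of the washes hour zero, and hold the cells at about 25°C.
3. At hour 6, divide each transfection into at least four mock and four treatment wells. Add D-luciferin to 200 µM.
4. Read immediately and every 5 minutes for an hour, checking that the paired wells agree.
5. At hour 7, add trans-zeatin to 1 µM, or solvent, and resume at once. Record for up to 10 hours. A fast promoter may peak within 1 to 2 hours.
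6. Calculate the area under each curve after treatment. Report treated area divided by mock area, and treated area minus mock area.

This timing comes from a single Arabidopsis suspension culture, and masking by accumulated enzyme is an inference, so check it in BY-2. Split a batch among rests of about 4, 6 and 8 hours and overnight. Keep whichever separates treated from mock most clearly relative to replicate noise, even if it is dimmer. A weak responder may need 8 hours.

If the wells are bright but hardly induced, shorten the rest before changing the construct. You can also measure a native cytokinin target by qPCR. If that transcript rises, the cells are responding, and the difficulty lies with the reporter.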